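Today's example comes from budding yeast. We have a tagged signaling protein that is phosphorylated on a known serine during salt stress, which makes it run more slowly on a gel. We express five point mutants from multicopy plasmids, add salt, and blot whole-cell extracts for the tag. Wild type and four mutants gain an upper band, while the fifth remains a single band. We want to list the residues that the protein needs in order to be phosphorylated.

Calling that fifth residue essential could mistake reduced phosphorylation for none. The shifted fraction may be too small to see, and wild type proves only that wild-type levels are visible. Immunoprecipitate the tagged protein from stressed and unstressed cells, starting with about 10 mg of extract protein. Blot one portion with an antibody against that phosphoserine and another for the tag. Any reproducible induced phospho-specific band counts as positive. Report "not detectable at this site" only if that band is absent, recovery matches wild type, wild type responds, and serine-to-alanine and empty-vector controls are blank.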